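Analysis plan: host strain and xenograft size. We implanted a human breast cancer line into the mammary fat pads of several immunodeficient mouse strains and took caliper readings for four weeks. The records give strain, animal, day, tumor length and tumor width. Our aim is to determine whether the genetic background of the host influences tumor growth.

Before drawing conclusions, we will add a cohort randomized within strain to flank or fat pad, matching sex, age and cell dose. Neither site reveals every host effect. With one cell line, strain differences can appear only subcutaneously, while a stromal gene's effect can appear only in the fat pad. This evidence is limited, so we will check our own line.

We will model log volume against strain, site, time and their interactions, with mouse as a random effect, test strain-by-site directly, and report each site's strain ratios with confidence intervals. Any null will apply only to that site, dose and time.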